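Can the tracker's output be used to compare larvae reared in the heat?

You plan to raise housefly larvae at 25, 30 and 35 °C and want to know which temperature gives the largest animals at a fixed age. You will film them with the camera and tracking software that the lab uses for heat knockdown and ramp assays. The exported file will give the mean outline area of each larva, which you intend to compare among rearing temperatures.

Check what the exported number represents. Trouble with this kind of software arises when it has to decide when a heated insect stops moving. For adult male houseflies in submerged vials, it places last movement earlier than an observer does under constant heat, yet gives a higher critical thermal maximum on a ramp with the same noise threshold. The causes are unsettled, and such work needs manual scoring of some videos from each assay and treatment.

Your number is an area. No movement endpoint is timed, and no time is converted into a temperature. Heat is only the rearing treatment. Whatever produces the early and late endpoints, those timing errors cannot enter this comparison, so there is no knockdown to score by hand and no offset to apply.

Take the ordinary care needed for measuring images. Keep the camera distance and lighting fixed, include a scale, and make sure each outline belongs to one larva. Larval area correlates strongly with mass, so it suits your question. Export the areas and compare the three rearing temperatures as planned.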